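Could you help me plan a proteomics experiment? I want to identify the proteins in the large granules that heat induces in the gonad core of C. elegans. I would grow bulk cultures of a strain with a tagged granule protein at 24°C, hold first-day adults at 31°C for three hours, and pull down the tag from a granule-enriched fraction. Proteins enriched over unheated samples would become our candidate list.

Grow the cultures at 20°C from hatching. About nine in ten animals will then form large core granules, whereas growth at 24°C leaves fewer than one in ten doing so. Oocyte granules can still form in warm-grown worms, so your pull-down could yield a convincing list while largely missing the structures you want.

Confirm that your tag is detectable at 20°C. Harvest immediately after heating, since the granules disperse within about four hours at 20°C, and inspect cores in an aliquot. Send only batches with plentiful large core granules for mass spectrometry.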